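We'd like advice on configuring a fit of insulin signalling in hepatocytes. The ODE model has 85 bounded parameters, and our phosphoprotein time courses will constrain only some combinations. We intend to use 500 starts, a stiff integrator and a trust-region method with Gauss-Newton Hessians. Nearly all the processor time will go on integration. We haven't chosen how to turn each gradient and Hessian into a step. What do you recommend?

The choice depends on how far your quadratic model deserves to be believed, given that its curvature is a substitute for the real thing. Solving a substitute problem more accurately does nothing to correct it, and may pass its flaws more faithfully into the answer.

For you, the flaws are the terms that Gauss-Newton leaves out. An exact step across all 85 parameters would look almost free, yet could lead to long stretches of modest progress, each iteration costing another integration.

In such fits, exact solving can lower the number of successful starts per gradient evaluation relative to a two-dimensional solve, probably because of that faithfulness. I recommend starting with the latter.

Scale each parameter using the square root of its distance to the bound that the negative gradient points toward. Find the scaled Newton direction by SVD-based least squares, which copes with singularity. Orthonormalize it with the scaled gradient, dropping one if they are parallel, and minimize over that subspace within the radius. If the step crosses a bound, take whichever of the truncated, reflected and constrained gradient steps predicts the greatest decrease.

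Results elsewhere go both ways, so run a paired pilot against the exact solver. Count endpoints within two negative log-likelihood units of the best overall, and look at that count alongside successes per gradient evaluation. Switch if exact solving is decisively better on your model.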